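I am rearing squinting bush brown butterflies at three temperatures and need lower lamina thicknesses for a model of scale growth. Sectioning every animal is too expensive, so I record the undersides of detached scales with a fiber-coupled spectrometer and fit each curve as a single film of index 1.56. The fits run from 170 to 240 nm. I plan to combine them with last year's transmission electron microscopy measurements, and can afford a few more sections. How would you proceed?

Spend those sections on scales whose spectra you have already recorded, and calibrate before merging anything. Spectral fits tend to exceed sectioned thickness by 20–25 nm, because lamina peaks and troughs lie 40–80 nm to the red of ideal predictions. Uncorrected, that could masquerade as a difference between years. Tilt and metal coating do not account for the discrepancy.

1. Choose thin, middling and thick examples, covering all three temperatures and separating cover from ground scales.
2. Measure perpendicular sections, taking at least twelve readings over three scales per sample.
3. Fit the spectra with your probe's illumination angles included.
4. Reserve some specimens, and average fitted minus sectioned thickness for the rest.
5. Subtract that offset from the reserved fits. If they then match their sections, apply it throughout.

Meanwhile, read a 215 nm fit as roughly 190–195 nm in section. That estimate derives chiefly from one helium ion setup, and support from other groups is uneven, so let your own pairs decide. If their offsets scatter erratically, investigate before pooling.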